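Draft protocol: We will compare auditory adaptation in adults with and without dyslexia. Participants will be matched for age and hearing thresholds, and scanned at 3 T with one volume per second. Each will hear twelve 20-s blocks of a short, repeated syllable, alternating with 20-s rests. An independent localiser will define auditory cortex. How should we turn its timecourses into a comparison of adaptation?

Comments: Most reviewers would ask about unequal hearing, but the threshold matching covers that.

My concern is that one property must be inferred from a signal to which several contribute. Groups that differ in an unmeasured contributor will appear to differ in the property of interest. Microscopists meet this when measuring height with a hovering pipette: surface charge changes the hovering distance, so a strongly charged surface looks lower than it is.

Our height is the block's plateau, and our unwanted contributor is the dip below baseline that follows each syllable's response. If that dip is shallower in dyslexia, less will be subtracted from later responses, and we could report impaired adaptation where there is none.

These undershoots build up after the first peak has largely passed, so neither subtracting nor dividing by that peak removes them. Please add these steps:

1. Express each timecourse as percent change from the 4 s before onset, checking that the signal has recovered by then.
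2. Average the transient (4–6 s), sustained (12–20 s) and offset (26–30 s) windows, confirming them on the pooled timecourse.
3. Compare groups on all three, and on sustained minus transient.
4. Repeat the sustained comparison in offset-matched subgroups. Argue for altered adaptation only if the gap survives and confidence intervals support comparable transients and offsets.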